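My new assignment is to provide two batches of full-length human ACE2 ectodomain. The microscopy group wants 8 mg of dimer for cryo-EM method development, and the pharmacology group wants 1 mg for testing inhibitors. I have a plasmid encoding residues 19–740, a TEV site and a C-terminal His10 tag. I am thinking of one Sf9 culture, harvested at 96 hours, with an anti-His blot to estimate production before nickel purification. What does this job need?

An anti-His band and a nickel elution peak both come from molecules that still have their tag at harvest. With this construct, those are only part of what the cells make. ACE2 is secreted normally, then sits in the medium as a working zinc carboxypeptidase and takes off its own C-terminal histidines. My single culture would look like an expression failure, and I could waste weeks remaking the baculovirus.

The important question is who needs catalysis. The two groups differ, so I need two preparations.

The microscopists only need the dimer. For them I will introduce T371W, which gets in the way of substrate binding and so saves the tag. It stays dimeric and gives roughly 10 mg/L, making one litre about enough and a second a comfortable margin. I must keep EDTA out of those flasks, since it would drop the mutant to 1 mg/L or less. I will tell the group about the mutation and its slight remaining activity. If they later add a binding partner that hasn't been validated with the mutant, they should compare it against wild type.

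The pharmacologists need an unobstructed pocket, so they get wild type. I will add 1 mM EDTA at baculovirus infection, order EDTA-resistant nickel resin for the capture, and keep 100 µM EDTA in the final buffer. Their instructions will say to dilute the EDTA to 1 µM, supply 10 µM zinc chloride and wait 30 minutes at room temperature before assaying. I can expect only 1 mg/L at most, so their small request needs at least a litre too.

For monitoring, I will run a catalytic-domain antibody beside anti-His. Little ACE2 in untreated medium would send me back to expression, while tagged protein in the flow-through would send me to the resin, pH and medium.

I will start the mutagenesis today and reserve space for 2 L of mutant and 3 L of wild type.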